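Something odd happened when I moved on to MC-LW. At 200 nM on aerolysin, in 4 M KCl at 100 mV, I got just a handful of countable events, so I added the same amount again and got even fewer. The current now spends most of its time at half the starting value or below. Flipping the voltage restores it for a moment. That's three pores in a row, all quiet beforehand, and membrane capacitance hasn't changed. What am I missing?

Most likely you have too much LW at too low a voltage, and the pore is occupied nearly all the time. LW is more hydrophobic than LR and stays much longer at 100 mV, so adding more removes the open intervals your software needs to count events. Even 50 nM can produce two-level blockades that often fail to clear. Flipping the voltage ejects the molecule, then another is caught. Quiet blanks and steady capacitance argue against bad pores or membranes.

Start again in a clean chamber at 10 to 20 nM and about 160 mV, which helps drive LW through. Aim for single-level events that return to baseline, and a pore that is open at least 80 to 90% of the time. There are three possibilities to separate, in this order:

- If it's simple saturation, dilution will lengthen the open gaps and bring back discrete events. Titrate upwards to no more than about 25 nM, or down if it's still crowded or events have steps.
- If individual molecules are lodging, blocks will become rarer but still fail to clear. Use the voltage at which they clear fastest, probably a higher one, and set a brief automatic reversal after about ten seconds of blockage, so ordinary long events can finish. Mark interrupted events as cut short in your dwell analysis.
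- If it's gating or something in the solvent, closures will also appear without LW. Before adding toxin, run a matching solvent blank for as long as a real experiment. If that closes the pore, lower the voltage and use fresh solvent, keeping methanol below about 1%.

The quickest check is in the traces you already have. Measure how long the pore stays open after each return to 100 mV. If that time roughly halved between 200 and 400 nM, what you added is driving the blocks. Also fix the detector's baseline at the original open current, since a running baseline may have adopted the blocked level.

If it still sticks, try 1 to 2 M KCl to weaken hydrophobic binding, accepting a smaller signal. Rerun your other standards at whichever voltage and salt you settle on. Make dilutions in glass and wash the chamber with methanol if it tolerates it, because LW adsorbs to plastic and carries over.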